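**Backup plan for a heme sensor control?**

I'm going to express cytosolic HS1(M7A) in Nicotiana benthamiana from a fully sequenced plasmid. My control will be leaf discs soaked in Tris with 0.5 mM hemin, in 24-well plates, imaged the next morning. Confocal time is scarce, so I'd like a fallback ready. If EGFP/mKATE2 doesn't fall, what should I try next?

**Best answer**

Most people would suspect a mutated construct, but your sequencing covers that. Think instead about the route from well to cytosol. Soaking works only if tissue lets the reagent through, and otherwise gives false negatives. In tadpole tails, RNA staining of the notochord fades after a wound heals over and shuts reagents out, even with the RNA still there. Your sensor could be similarly shut away, and look dead while working perfectly.

With no surfactant, hemin can have no visible effect even in the cytosol, probably because so little enters. That isn't everyone's experience, so test it beside 5-aminolevulinic acid, which the leaf converts to heme. Use 0.5, 1 and 2 mM for 24 hours in the dark. A drop with the precursor alone implicates delivery. Then deplete heme in separate discs with 125–500 µM gabaculine for 24 hours, and look for a rise over mock. Plastids and mitochondria respond too, but keep nuclei out of your measured regions, as they barely budge.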